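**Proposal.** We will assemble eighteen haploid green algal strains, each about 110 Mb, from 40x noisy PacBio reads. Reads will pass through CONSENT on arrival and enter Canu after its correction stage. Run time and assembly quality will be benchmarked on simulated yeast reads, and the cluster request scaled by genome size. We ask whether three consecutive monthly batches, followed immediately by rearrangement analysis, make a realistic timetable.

**Review.** The timetable depends on a hybrid of two programs, validated on a much simpler stand-in. Components that fit poorly can seem fine until the task becomes demanding, by which time the resources are committed.

Simulated yeast could thus approve the CONSENT-to-Canu handover, leaving you with eighteen assemblies too broken for rearrangement analysis and no allocation for repeating them. I can't be certain of this in algae, and the proposed cause, residual errors failing Canu's filters, has not been tested.

Still, a pairing that barely hurts at 12 Mb can leave NGA50 13 to 30 times lower near 100 Mb, and with real plant reads can omit a third of the genome, although miniasm copes with the same input. Please cost the project with Canu working from raw reads. Replace the yeast benchmark with one real strain, comparing full Canu, CONSENT plus miniasm, and raw miniasm plus polishing. The last is needed because miniasm can also lose contiguity after correction. Examine contig lengths and base accuracy, require contigs over 50 kb to total near 110 Mb, and schedule the batches from the winner's run time.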